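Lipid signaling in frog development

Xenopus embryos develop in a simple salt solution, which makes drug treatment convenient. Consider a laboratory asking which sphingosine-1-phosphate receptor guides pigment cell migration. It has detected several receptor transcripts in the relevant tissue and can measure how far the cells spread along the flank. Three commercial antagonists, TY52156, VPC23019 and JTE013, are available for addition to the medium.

Before a drug effect can identify a receptor, the drug's targets must be established in the species at hand. Catalog descriptions usually refer to mammals, and zebrafish illustrate how poorly they can travel. There, the S1PR3 antagonist TY52156 appears selective for S1pr1 at 100 µM. The S1PR1 and S1PR3 antagonist VPC23019 seems to inhibit S1pr1, S1pr2, S1pr3a and S1pr5a at 50 µM. The S1PR2 antagonist JTE013 does not rescue S1pr2 overexpression at 50 µM. These assignments rest on sparse phenotypic evidence and cannot be carried over to frogs.

The laboratory therefore needs its own rescue test. Inject mRNA for each frog receptor into separate groups of fertilized eggs, adjusting the amount until a reproducible defect appears. Divide every group between vehicle and several concentrations of each antagonist, including drugs that supposedly spare that receptor. Compare the fractions affected, and select a drug and concentration that rescue only the intended receptor's defect. A receptor with no scorable phenotype cannot be assessed this way. Finally, confirm any migration result by disrupting the gene.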